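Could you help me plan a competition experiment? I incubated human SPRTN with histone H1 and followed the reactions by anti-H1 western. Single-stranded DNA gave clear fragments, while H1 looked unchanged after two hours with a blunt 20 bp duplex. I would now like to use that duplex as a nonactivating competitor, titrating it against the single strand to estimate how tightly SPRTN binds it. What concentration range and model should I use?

Hold the titration, because your competitor is probably an activator. Short blunt duplexes mainly make SPRTN remove about 2 kDa from H1's C-terminus, leaving a protein that can look intact on a western. Your titration could replace deep cuts with shallow ones, which you would misread as inhibition.

1. Put one Cy5 on a cysteine at H1's very C-terminus, and remove the excess dye.
2. Purify the duplex to exclude leftover single strands.
3. Test each DNA alone at 2.7 µM with 2 µM SPRTN and 1 µM H1, in 150 mM NaCl at pH 7.4 and 30°C, sampling over two hours. Include no-DNA, no-enzyme and inactive-enzyme reactions.
4. Scan an unstained Tris-Tricine gel with its front still on. A 2 kDa product growing above the controls establishes activation.
5. Normalize full-length fluorescence to time zero, fit F(t) = P + (1 − P)exp(−kt), where P is the plateau, and compare initial rates, k(1 − P).

If the duplex activates, your model needs a cleavage rate for each DNA-bound form. Measure binding independently, for example by fluorescence anisotropy, to choose the concentration range.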